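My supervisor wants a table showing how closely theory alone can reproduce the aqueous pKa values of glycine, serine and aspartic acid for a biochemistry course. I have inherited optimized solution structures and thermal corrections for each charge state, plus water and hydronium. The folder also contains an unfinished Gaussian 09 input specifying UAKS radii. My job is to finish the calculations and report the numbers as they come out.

Such numbers come from placing molecules in dielectric cavities, which some electron density always escapes. Ordinary IEF-PCM with UAKS tends to give high pKa values. D-PCM cuts the error by perhaps 0.5–1 unit, but only when that escaped charge is explicitly compensated.

I'll therefore run everything, water and hydronium included, at `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`, adding `ICOMP=4`, `Radii=UAKS`, `Alpha=1.2` and `Surface=SES`, with no bigger basis. Once the logs confirm compensation, proton transfer to water gives pKa = ΔG/1.364 − 1.74 (kcal/mol, 298 K, 1 M). The evidence is slim, so I'll inspect my signed errors.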